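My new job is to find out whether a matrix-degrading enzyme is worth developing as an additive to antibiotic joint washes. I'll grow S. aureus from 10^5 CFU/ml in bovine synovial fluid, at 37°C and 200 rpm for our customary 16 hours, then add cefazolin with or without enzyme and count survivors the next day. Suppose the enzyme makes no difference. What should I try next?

I'd be tempted to add more enzyme, but every repeat would still use cultures of one age. When a structure builds up over time, a failure late in its development says little about earlier stages, and raising the dose leaves them just as untested.

By 16 hours I'd probably have visible clumps, which can appear by about 9. The 5–30 µm aggregates typical of about 6 hours might hardly feature. Joint fluid can carry either, so the negative result would be relevant but incomplete. Perhaps the enzyme works better on small aggregates, or perhaps size is irrelevant to it. Without looking, I might discard something useful.

My next experiment, then, would time the additions to catch each size. I can't simply adopt those hours, because other groups don't consistently see the same course. I'll follow our strain in our own fluid lot and vessel, watching for clumps from the start and measuring stained aggregates at, say, 2, 4, 6 and 9 hours. One set gets treated when most cells are in 5–30 µm aggregates with no clumps in sight, and another when clumps show. Both need a cefazolin-only control and a dispersed starting count, and I'll judge the enzyme only after seeing both.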